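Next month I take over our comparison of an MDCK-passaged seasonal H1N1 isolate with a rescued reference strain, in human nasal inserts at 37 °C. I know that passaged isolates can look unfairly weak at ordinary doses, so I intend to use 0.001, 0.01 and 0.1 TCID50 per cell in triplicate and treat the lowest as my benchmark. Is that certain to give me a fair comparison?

It will show whether the gap changes with dose, but fairness isn't guaranteed. An isolate can flatten out at 0.01 and 0.1 yet keep up with a rescued virus at 0.001, though my stock's threshold might lie elsewhere. A lag restricted to the upper doses would point toward the preparation without convicting it. To separate stock from strain, I'd need an independently made, sequence-matched stock beside mine at 0.001 and the lagging dose. I'll keep the design and require that follow-up before explaining any such lag.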